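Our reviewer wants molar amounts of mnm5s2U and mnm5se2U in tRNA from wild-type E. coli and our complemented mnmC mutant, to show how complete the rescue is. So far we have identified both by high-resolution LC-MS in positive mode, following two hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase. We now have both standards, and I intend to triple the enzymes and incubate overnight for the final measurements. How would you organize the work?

Expand your ion list before strengthening the digest. Both modifications can persist in a dinucleotide with the uridine next door. Your overnight treatment should shrink that pool, but some of it apparently becomes an uncharacterized compound 154 Da heavier than the nucleoside. You could then have an apparently finished digest and still report too little in both strains.

1. Acquire scans covering three protonated ions per modification. For mnm5s2U, use 304.096 (free), about 458.1 (+154) and 610.121 (dinucleotide). For mnm5se2U, the equivalents are 352.041, about 506.0 and 658.066.

2. Hunt for the +154 compounds throughout the chromatogram, as they may lie well away from your standards. Their exact masses are unsettled, so use a tolerance of roughly ±0.2 until you have measured them, then reduce it.

3. Keep only peaks that fragment to the modified base, have the expected isotope distribution and do not appear in a mock digest lacking RNA. Selenium's pattern is especially helpful here.

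4. Convert each form to moles by dividing its area by its own response factor, then add the three. Your new standards provide factors only for the free forms. Tell the reviewer that any total assuming identical responses is semiquantitative.

5. Split one preparation between two hours and overnight, each at the original and tripled enzyme doses. Look for an unchanged total despite changing proportions. If you can get an oligonucleotide with a known content of the modification, digest that as well. Good recovery of added nucleoside says nothing about losses during cleavage.

6. Use your standard curves normally if the other forms are insignificant. If they are prominent and you cannot calibrate them, offer lower bounds or detection only, or validate another digestion with these same checks. Two lower bounds cannot establish complete rescue.

The +154 observation rests on qualitative negative-mode evidence from one group, and these ions are calculated. There is no established percentage that you can simply add back.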